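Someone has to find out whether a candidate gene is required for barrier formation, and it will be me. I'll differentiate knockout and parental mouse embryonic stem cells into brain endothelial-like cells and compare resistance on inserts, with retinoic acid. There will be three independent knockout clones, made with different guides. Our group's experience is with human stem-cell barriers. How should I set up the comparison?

Off-target editing is the usual objection, but independent clones from different guides cover it. The harder matter is that "required" is a claim that something never happens, and we would naturally test it on a timetable learned from faster cells. Until enough time passes, delay and failure give the same reading. Cancer lines that shrug off an inhibitor of the enzyme MTAP at six days can be highly sensitive at twelve.

At our habitual 48 hours, even the parental layers would be loose, hiding a real defect. And if the knockout merely slows tightening, I could wrongly call the gene essential.

Normal mouse cells of this kind, for reasons unknown, rise from about 140 Ω·cm² on day 3 to 350–400 on day 7. I'll coat with collagen IV/fibronectin, since laminin-511 would cost over half the resistance, and replace the medium every day, keeping retinoic acid at 10 µM. I'll measure daily and compare genotypes on the parental plateau, around days 7–10. Any lagging knockouts will stay in culture, to show whether they catch up.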